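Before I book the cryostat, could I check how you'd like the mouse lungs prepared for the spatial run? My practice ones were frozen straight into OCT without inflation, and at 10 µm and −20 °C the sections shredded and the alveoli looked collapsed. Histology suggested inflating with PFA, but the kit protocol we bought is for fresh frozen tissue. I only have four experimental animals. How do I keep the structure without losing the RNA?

Please inflate with OCT and skip the PFA, which doesn't suit our fresh frozen kit. Unsupported alveoli probably explain both the collapse and the shredding.

Straight after euthanasia, cannulate the trachea and slowly instil about 1 mL of 1:1 OCT and RNase-free PBS, stopping when the lobes fill. Tie off, embed in OCT, freeze in isopentane on dry ice and store sealed at −80 °C.

Equilibrate blocks in the cryostat for 30 minutes, then cut at 10 µm with a fresh blade. If sections shatter, go a few degrees warmer, and if they bunch up, go colder.

Try a spare mouse before the four experimental animals, checking H&E and RNA quality (ideally RIN 7 or above). Freeze lobes separately so each animal gives us backups.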